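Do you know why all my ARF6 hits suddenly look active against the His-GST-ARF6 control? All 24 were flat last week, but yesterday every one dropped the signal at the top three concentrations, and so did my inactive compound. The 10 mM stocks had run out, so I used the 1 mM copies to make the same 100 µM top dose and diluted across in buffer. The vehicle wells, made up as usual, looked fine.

It's almost certainly the DMSO. Reaching 100 µM from a 1 mM stock gives 10% DMSO, against 1% from 10 mM. Diluting across in buffer lowers the solvent along with the compound, so you get a convincing dose response from everything, including your inactive. Your usual vehicle wells wouldn't show it because they never received the extra solvent.

To confirm, run DMSO alone from 10% through the same dilution series. It should reproduce the drop at the top three points. If it stays flat, suspect something in the 1 mM copies, and compare one with a freshly dissolved sample at matched DMSO.

For the repeat, make new 10 mM stocks, do the serial dilution in DMSO, and transfer equal volumes so that every well ends up at 1%. If you only have the copies, cap the top dose at 10 µM, or go as high as the DMSO titration allows with matched vehicle wells. Don't reject any hits on yesterday's data, and repeat any primary assay run with those same dilutions.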